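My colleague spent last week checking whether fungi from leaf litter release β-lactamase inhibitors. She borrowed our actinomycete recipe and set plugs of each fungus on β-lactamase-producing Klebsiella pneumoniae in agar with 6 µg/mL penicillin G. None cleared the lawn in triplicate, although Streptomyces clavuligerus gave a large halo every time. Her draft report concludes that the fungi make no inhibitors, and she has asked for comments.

The conclusion is premature. Her dose suits strong clavulanic acid producers, but a partly inhibited enzyme may still protect the lawn against it. Triplicates share that blind spot, and the large halo shows only that strong activity is detectable.

She should rerun the plugs on matched plates with 0, 6 and 60 µg/mL penicillin G, confirming even growth around sterile plugs. Halos that require penicillin mark candidates, including those seen only at 60. That dose rests on limited Streptomyces work, so a known weak producer would help her check sensitivity.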